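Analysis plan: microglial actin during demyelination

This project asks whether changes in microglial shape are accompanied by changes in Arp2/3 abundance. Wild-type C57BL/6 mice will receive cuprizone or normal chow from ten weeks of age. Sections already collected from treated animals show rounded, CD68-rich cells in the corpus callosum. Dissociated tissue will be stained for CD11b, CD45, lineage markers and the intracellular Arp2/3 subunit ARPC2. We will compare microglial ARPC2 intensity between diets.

The natural first choice is to gate microglia as CD11b-positive cells with low to intermediate CD45, and we will do so. That gate can fail when microglia have developed without Arp2/3, because some lose much of their CD11b while remaining CD45-low. Our animals are wild type and are first treated as adults. Arp2/3 is only a measured outcome, so that concern does not apply.

We will select live singlets, exclude events positive for CD3, CD19, Ly6C or Ly6G, and draw the conventional microglial gate. It will leave room for the CD45 increase that often accompanies tissue injury. Distinctly CD45-high cells will be tabulated separately, recognizing that reactive microglia and other macrophages can overlap.

The primary outcome will be each mouse's median ARPC2 intensity within the microglial gate, with background located by a fluorescence-minus-one control. Median CD45 and CD11b intensities will be secondary outcomes. Both diets will be represented in every staining batch, and we will report differences between diets with confidence intervals, treating each mouse as one observation.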